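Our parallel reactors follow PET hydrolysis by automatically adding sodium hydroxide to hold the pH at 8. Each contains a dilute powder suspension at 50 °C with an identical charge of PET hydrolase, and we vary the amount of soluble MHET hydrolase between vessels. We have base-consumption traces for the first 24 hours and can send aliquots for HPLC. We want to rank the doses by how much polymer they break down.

Start with what consumes the base. Let T, M and B be the moles of terephthalic acid, its monoester MHET and its diester BHET. At pH 8, their formation requires about two, one and zero equivalents, respectively. Neglecting oligomers and acid groups on the solid, blank-corrected base consumption is Q = 2T + M.

Each product represents one PET repeat unit, however, so the amount depolymerized is N = T + M + B. With purity p = T/N and little BHET, it follows that Q ≈ N(1 + p). A helper that raises purity can therefore increase base demand while less polymer dissolves.

Next consider how N develops. Its difference from a helper-free control equals the accumulated gain from relieving MHET inhibition minus the accumulated loss from interference. The loss can begin at once, even with little helper. The gain stays small until MHET would have built up. Thus conversion can fall with dose at 24 hours, despite purer product, and show an intermediate optimum only around 48 hours. Even perfectly corrected one-day traces could select the wrong dose for a two-day run.

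This leads to the following procedure.

1. At the intended solids loading and fixed hydrolase, run helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1.
2. Take HPLC aliquots at 12, 24, 36 and 48 hours, extending the run while curves converge. Account for titrant volume and withdrawn material.
3. Calculate conversion X = (192.2 g/mol)N/initial PET mass. Report p and the terephthalic acid yield, Xp, alongside it.
4. Form X(dose, t)/X(0, t). A value below one signals net interference. Choose the dose that maximizes it at your harvest time.
5. Probe the loss with catalytically inactive helper. Probe the available gain by adding realistic MHET concentrations to helper-free vessels, subtracting that addition from the products.

Laboratories have not all found this pattern, and the timing may shift with other enzymes or higher solids. Check your ranking in a separate ratio series.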